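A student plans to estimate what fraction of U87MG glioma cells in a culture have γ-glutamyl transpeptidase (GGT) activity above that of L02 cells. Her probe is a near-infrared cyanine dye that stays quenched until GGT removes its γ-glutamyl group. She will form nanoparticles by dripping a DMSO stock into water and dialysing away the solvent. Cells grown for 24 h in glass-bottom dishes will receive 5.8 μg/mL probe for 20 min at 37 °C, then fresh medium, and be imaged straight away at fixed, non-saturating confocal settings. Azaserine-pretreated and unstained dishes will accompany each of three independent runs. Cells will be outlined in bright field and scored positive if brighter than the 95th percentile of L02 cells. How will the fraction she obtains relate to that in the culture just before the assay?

My first question is whether the probe changes the cells before she measures them. Cyanine dyes can accumulate in membranes and mitochondria, and dye aggregates can be toxic, so she could be imaging damaged cells. For a dye of typical molecular weight, 5.8 μg/mL is roughly 5 to 10 μM, an ordinary staining concentration. Dialysis removes the DMSO, exposure lasts only 20 minutes, and imaging follows immediately. To shift the fraction, the probe would have to rupture or detach a substantial share of cells, or alter their GGT activity, within that window. Apoptosis and changes in enzyme expression generally take hours, and acute lysis at this dose is unlikely. GGT is also a membrane enzyme that needs no ATP, so mild mitochondrial stress would hardly affect it. I don't expect toxicity to matter here.

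Next I wonder whether brightness tracks cleavage, since it also depends on uptake and retention. GGT faces outward, so some product could escape or enter neighbouring cells. However, a lipophilic cyanine should tend to enter the nearest membrane, while escaped dye is heavily diluted and then removed with the medium. Differences in uptake between the lines would have to rival the difference in activity to upset the ranking. They could move some borderline cells, but nothing here suggests more than that. The azaserine dishes will show whether the signal depends on GGT, and the unstained dishes cover autofluorescence, which is low in the near infrared. Outlining in bright field also keeps dim cells in the denominator.

I therefore expect her fraction to be a good approximation of the fraction in the culture just before the assay, with no substantial distortion from staining. It specifically means the share of U87MG cells above the L02 95th percentile, so identical populations would give about 5%. She can proceed as planned.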